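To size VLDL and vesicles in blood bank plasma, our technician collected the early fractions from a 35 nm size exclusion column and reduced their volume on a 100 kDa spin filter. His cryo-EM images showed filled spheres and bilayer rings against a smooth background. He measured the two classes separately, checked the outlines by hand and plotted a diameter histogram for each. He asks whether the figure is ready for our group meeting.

The figure is ready. Had the filter been the only cleanup, retained plasma proteins would have produced a granular background that obscures LDL and makes detection less reliable. Here the column removed those proteins before concentration, which fits the smooth background. It also depletes LDL, but he is making no claim about LDL. Separating filled VLDL spheres from vesicles by the bilayer and checking the outlines by hand is the right routine. He can present both histograms as they stand, labeled as sizes in the collected fractions.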